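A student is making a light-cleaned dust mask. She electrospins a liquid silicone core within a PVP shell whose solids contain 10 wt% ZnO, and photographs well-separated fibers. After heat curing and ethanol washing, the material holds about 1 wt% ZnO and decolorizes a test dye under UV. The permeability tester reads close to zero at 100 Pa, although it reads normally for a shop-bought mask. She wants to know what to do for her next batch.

Such readings arise when silicone fibers merge into a film, which can happen when ZnO is spun next to the uncured core.

**Question 1. Why are her photographs and low ZnO content no reassurance?**

The shell preserves the outline of each fiber until it dissolves. Even a few particles might disrupt curing or encourage the layers to mix, although neither explanation is proven.

**Question 2. What should she change?**

She should introduce ZnO only to cured, washed fibers. That means spinning without particles onto 100 °C mesh, curing at that temperature for 24 hours and rinsing with ethanol three times. She then bathes the supported mat in 0.1–0.35 mg/mL ZnO in isopropanol, supplying 4–14% of its weight. Dividing ZnO mass by concentration gives the volume. Grafting takes two hours at 365 nm and 5 mW/cm², followed by rinsing and drying.

**Question 3. How will she know it worked?**

Finished samples, checked alongside several plain controls, should show distinct fibers and pass about 80–180 L/(m²·s) at 100 Pa. Dye removal cannot demonstrate breathability. She should assess it afterward against a UV-exposed plain mat, and measure dust capture separately.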